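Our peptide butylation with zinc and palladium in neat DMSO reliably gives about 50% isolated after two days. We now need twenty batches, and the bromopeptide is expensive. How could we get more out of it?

First try replacing neat DMSO with dry 3:1 or 3:2 DMF/DMSO. DMSO dissolves hydrophobic peptides but works best here as the minority solvent, possibly because it coordinates the metals. Keep some in, since peptides that dissolve poorly in neat DMF tend to stall and lose bromine. The gain and best ratio are uncertain for your sequence, so test both, favouring 3:2 if solubility is poor.

Also find out where the other half goes before starting the twenty. Assay one finished reaction by LC-MS with UV and an internal standard, then compare the crude yield with what you isolate.

1. If bromopeptide remains, the catalyst or butyl reagent may be running out. Activate the zinc, degas the solvent, and add a second portion of butyl halide and catalyst when conversion levels off. Collect the starting material during purification too, since recovering 30% and recycling it once lifts 50% to about 65%.
2. If debrominated peptide dominates, check solubility and dryness, then suspect beta-hydride elimination or reduction by the zinc metal. Try a palladium precatalyst bearing CPhos or SPhos at 5 to 10 mol%, or Pd(dppf)Cl2. Preformed butylzinc bromide avoids the metal, but needs dry conditions and enough excess to cover the acidic protons, so start near 10 equivalents.
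3. If crude yield is much higher than isolated yield, the more hydrophobic product is probably staying on the zinc, filter or column. Wash the solids with DMSO, acidify, and keep enough organic solvent present to prevent precipitation before loading. EDTA can help release peptide bound to zinc salts.

I would run three reactions on 1 to 2 mg each from stock solutions: your current conditions and the two mixtures. If you need more, try a second dose, two alternative catalysts and preformed reagent in the best solvent. Sample at 4, 24 and 48 hours, since you may also find that the second day adds only byproducts. Extra catalyst is cheap beside your peptide, though it means checking residual palladium.

Confirm the winner twice at full batch size, then make the rest in groups of three or four with the same reagent lots, pooling for purification if the batches needn't stay separate. If nothing beats 50%, keep your reliable method and recycle whatever bromopeptide survives.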